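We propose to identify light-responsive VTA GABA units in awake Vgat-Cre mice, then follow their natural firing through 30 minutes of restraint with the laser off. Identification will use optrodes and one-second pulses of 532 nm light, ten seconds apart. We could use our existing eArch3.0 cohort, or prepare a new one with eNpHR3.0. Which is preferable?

Review: Seeing an inhibitory tool beside a half-hour session made me ask whether an early effect is being counted on to last. Such effects can shrink, much as successive mood-inducing films lose their hold on people's choices. In these neurons, continuously driven Arch can begin failing within a minute, inviting false negatives, while eNpHR3.0 can serve for 30 minutes. Evidence across laboratories is mixed, so proposals for prolonged inhibition should verify persistence.

Here, though, the half hour passes without light. The opsin need only act for a second at a time, with rests between, and brief identification is a job that Arch does well. A new cohort would cost animals and at least four weeks for no gain.

Use the existing mice. Accept units whose firing decrease exceeds 95% of the differences from shuffled light-on and light-off bins, then record as proposed.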